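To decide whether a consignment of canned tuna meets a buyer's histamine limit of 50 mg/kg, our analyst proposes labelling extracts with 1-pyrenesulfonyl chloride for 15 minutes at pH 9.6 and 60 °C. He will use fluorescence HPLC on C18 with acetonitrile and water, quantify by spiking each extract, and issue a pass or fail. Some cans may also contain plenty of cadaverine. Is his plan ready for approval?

Most analysts would pick the tallest histamine peak and dismiss the others as incomplete labelling. Here, however, histamine produces three widely spaced peaks of the same doubly labelled mass. He should locate them with a histamine-only standard. The last sits just behind cadaverine, and counting any cadaverine with it could fail acceptable tuna, so he should target a resolution of at least 1.5. The sum of the three calibrates linearly, although greater accuracy than one peak remains unproven. Approve the plan once that pair is resolved, with summed areas as the starting measure for standards and all extracts.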